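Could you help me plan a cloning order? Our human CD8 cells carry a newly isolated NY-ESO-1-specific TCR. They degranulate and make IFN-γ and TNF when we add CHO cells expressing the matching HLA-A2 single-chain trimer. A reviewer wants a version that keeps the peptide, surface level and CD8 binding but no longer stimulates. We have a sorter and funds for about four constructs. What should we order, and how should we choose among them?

Put V152E first, using mature heavy-chain numbering, and spend the remainder on other helix substitutions, all with your NY-ESO-1 peptide. Do not rely on the familiar K66A. T cells may still respond to it, and tethering the peptide does not guarantee normal expression.

Transfect transiently, coculture for about three hours, and keep only mutants whose CD107a, IFN-γ and TNF readings all match those with untransfected cells. Then confirm silence in stable clones sorted for high HLA-A2 equal to wild type. V152E is the strongest candidate, but support comes from few specificities, so let your screen decide.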